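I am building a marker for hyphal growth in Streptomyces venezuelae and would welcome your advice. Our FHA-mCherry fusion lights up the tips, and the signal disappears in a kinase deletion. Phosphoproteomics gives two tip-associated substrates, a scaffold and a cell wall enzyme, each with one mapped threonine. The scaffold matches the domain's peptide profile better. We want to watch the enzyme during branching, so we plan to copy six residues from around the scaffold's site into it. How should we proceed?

Find out what holds the sensor at the tips before relying on that graft. Six residues would leave behind any second binding surface, and they would not make a scarce or buried site plentiful. You could see bright tips that still report the scaffold.

1. Identify the current target. Make a threonine-to-alanine allele of each substrate and measure tip fluorescence relative to cytoplasm. Examine hyphal shape in your imaging medium, since damaged tips could also lose signal. Removing the main target need not uncover another.

2. Test site availability. Put several FHA domains with distinct peptide profiles into those strains. If they all track one protein, suspect that it supplies most of the reachable phosphothreonine.

3. Exchange positions −2 to +3 in both directions and confirm phosphorylation of each chimera. If recruitment stays with the original protein, even weakly, the motif alone does not explain the choice.

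4. Search beyond the motif, giving this step and the next most of your effort. Predict complexes with each entire phosphorylated substrate. Overall confidence may be similar, so compare the interfaces and predicted aligned errors for a patch that only the true target uses. Include sensor loops away from the peptide pocket.

5. Disrupt that patch on the substrate, on the sensor, and on both. A homologous domain that is not recruited can provide substitute loop residues. Reduced signal from either side supports the contact, provided phosphorylation and sensor amount are unchanged and the sensor has not clumped.

6. Attempt redirection in a strain lacking the original phosphosite, either by screening domains or by moving the patch together with the motif. New signal must vanish without the kinase or the enzyme's threonine. Then restore the original site and retest, since you need normal branching.

Treat the last step as exploratory. The reasoning rests on limited imaging and modeling rather than affinity measurements, and neither route is known to work.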